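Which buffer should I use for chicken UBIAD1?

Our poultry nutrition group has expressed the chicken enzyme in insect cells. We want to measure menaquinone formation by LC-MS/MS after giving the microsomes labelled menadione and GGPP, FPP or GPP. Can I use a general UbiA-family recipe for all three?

First titrate MgCl₂ separately for each donor, adding 0, 0.1, 1, 10 and 30 mM, and supplement only where product increases. Family recipes usually include magnesium, but with human UBIAD1 microsomes its effect reverses between donors. GGPP gives the most MK-4 with none added, whereas the FPP and GPP reactions improve up to 30 mM. One recipe could therefore understate your MK-4 activity. Findings vary among labs and preparations, and chicken may differ from human, so also scan pH from about 7 to 9. Report both conditions with any donor preference.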